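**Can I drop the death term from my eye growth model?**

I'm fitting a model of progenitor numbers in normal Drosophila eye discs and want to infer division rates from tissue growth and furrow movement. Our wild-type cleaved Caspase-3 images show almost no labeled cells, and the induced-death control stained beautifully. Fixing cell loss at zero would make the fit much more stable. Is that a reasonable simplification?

**Best answer:** Not yet, because overlooked death would make your inferred division rates too low. Caspase-3 staining can show induced death clearly while missing baseline death. Stain normal siblings with anti-cleaved Dcp-1 (start at 1:200) and phalloidin, then measure the positive fraction of the eye field anterior to the furrow. A band may appear just ahead of the furrow, but evidence is sparse and labs disagree, so check your own discs. Labeled area isn't a rate, and another blank wouldn't prove zero loss. Either way, test how nonzero death terms change your fit.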